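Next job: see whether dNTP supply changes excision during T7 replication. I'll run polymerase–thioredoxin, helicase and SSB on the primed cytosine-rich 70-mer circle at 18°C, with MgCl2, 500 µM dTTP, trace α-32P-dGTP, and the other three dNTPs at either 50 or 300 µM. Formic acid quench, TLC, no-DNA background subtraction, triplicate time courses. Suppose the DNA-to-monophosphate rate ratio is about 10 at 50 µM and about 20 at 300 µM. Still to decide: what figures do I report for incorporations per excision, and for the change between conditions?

Label in DNA represents dGMP that was incorporated and retained, while free labelled monophosphate, after background subtraction, represents dGMP that was incorporated and then excised. Both come from the same dGTP pool, so the sixfold change in specific activity between conditions cancels within each ratio. The ratio therefore gives net incorporations per excision, and adding one gives total incorporation events per excision.

The tracer could matter if guanine is excised more or less readily than the other bases. On a cytosine-rich template, however, G makes up a large share of the product, so it samples much of the synthesis directly. A modest base preference would shift the absolute figure for all nucleotides, but a constant preference would cancel between conditions. To erase a twofold change, the preference would itself have to change substantially with dNTP concentration, and nothing here suggests that. Describing the values as measured with dGTP is sufficient.

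The helicase could also hydrolyse some labelled dGTP in a DNA-dependent way, which the no-DNA blank would not fully capture. Its product is dGDP, though, and it prefers the abundant dTTP. With ordinary TLC separation of diphosphate from monophosphate, this will not be counted as excision.

The figures to report are about 10 net incorporations per excision at 50 µM and about 20 at 300 µM, measured with labelled dGTP and with dTTP fixed at 500 µM. That is a roughly twofold increase, or a halving of excision per nucleotide retained. If total events are preferred, the equivalents are 11 and 21, meaning that about 9% and 5% of incorporated G residues are removed, a 1.9-fold change. These values describe excision relative to synthesis, so the two underlying rates should accompany them, since the ratio can double through faster synthesis alone.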